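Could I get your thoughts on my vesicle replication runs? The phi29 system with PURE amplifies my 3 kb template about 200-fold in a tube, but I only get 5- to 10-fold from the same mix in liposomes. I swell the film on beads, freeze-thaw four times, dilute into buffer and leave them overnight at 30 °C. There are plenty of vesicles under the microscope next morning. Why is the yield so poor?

Most likely only a minority of your vesicles replicate, while DNA in inactive vesicles or outside drags down the average. Swelling loads PURE's many components unevenly.

Add DNase I outside and compare time zero with overnight by qPCR, inactivating the DNase before lysis. Stain a separate sample with a dsDNA dye. A few bright vesicles suggest uneven loading, so try more replication protein and template, or switch to emulsion transfer.

Uniformly dim vesicles point to your dilution buffer, since osmotic mismatch and leakage drain substrates and magnesium. Dilute instead into osmotically matched PURE feeding solution with dNTPs and your usual ammonium sulfate. I'd make that change anyway.

Finally, freeze-thaw a lipid-free reaction four times. If its yield falls, use one cycle, and keep the mix cold during swelling.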